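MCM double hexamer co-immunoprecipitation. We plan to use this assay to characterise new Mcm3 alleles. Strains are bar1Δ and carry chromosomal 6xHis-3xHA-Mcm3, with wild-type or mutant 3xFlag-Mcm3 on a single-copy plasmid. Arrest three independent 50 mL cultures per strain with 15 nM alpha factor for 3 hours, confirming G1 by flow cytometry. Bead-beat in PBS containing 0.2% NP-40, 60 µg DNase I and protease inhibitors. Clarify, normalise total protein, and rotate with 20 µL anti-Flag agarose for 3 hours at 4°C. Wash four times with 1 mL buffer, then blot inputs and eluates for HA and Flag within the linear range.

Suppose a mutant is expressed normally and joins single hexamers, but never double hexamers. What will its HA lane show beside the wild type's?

Each MCM hexamer contains one Mcm3, so Flag-Mcm3 should recover HA-Mcm3 only when two hexamers are connected. A misleading result would be a strong HA band from the defective mutant despite good arrest, equal inputs and equal Flag recovery. Those checks cannot reveal what connects the HA protein to the beads.

One possibility is direct sticking to the agarose. To hide the defect, this would have to approach the specific wild-type signal. After four large washes in detergent and physiological salt, a faint background shared by both strains is much more likely. A strain lacking Flag would measure it.

Another possibility is a DNA bridge. DNase I needs divalent cations, and ordinary PBS supplies none, so digestion relying on ions from the lysate may be incomplete. However, a false positive also requires mutant single hexamers to remain stably on DNA, on the same soluble fragments as HA-containing complexes, about as often as wild-type hexamers pair. Bead-beating shears chromatin, clarification removes large pieces, and many unpaired hexamers will be free or will have been released from origins. Some residual signal is plausible, but wild-type levels are unlikely. Poor digestion could also lower the yield of genuine double hexamers, although that would be visible as a weak wild-type band. Supplying a few millimolar magnesium and a little calcium, in a compatible buffer such as HEPES, is a sensible precaution.

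The mutant eluate should therefore show little or no HA signal beside a clear wild-type band, with comparable HA in the inputs and comparable Flag in the eluates. The chromosomal HA-Mcm3 will still form double hexamers with itself, but these carry no Flag and will wash away. The result would support a failure to form double hexamers, although this blot alone would not identify which assembly or loading step failed.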